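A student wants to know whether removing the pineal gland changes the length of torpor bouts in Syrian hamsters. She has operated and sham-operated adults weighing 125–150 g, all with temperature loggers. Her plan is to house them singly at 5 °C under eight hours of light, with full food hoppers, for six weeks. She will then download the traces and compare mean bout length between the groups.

A hasty analysis would report little hibernation in either group and conclude that the gland is irrelevant, although well-fed hamsters usually need about three months to start.

**1. How can she obtain bouts sooner?**

She can use food shortage as the trigger, given explicit approval and agreed rescue limits. After at least 21 cold days, with weights brought to 115–135 g, she should clear hoards and feed 10 g, then 5 g, then 3 g daily, always providing water. Onset typically follows about ten days after the first reduction. The timing rests on limited evidence, so she should pilot it with one food.

**2. Could she also save time on acclimation?**

No. Brown fat probably needs those weeks to support rewarming. Melatonin-deficient animals may stop cycling or die when rushed, so both groups should get extra time, and the booking must be extended.

**3. Which bouts should she compare?**

She should use those ending in spontaneous rewarming, logged at least every 90 minutes, and report entry and sustained cycling separately. Torpid animals need daily breathing checks, with immediate veterinary help if breathing is undetectable.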